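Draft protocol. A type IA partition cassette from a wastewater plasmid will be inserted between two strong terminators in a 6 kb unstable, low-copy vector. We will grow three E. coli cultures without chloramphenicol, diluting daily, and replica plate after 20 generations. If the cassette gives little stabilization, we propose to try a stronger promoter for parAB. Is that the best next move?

Comments. On a molecule this small, every essential gene is a near neighbour of the insert, and the only boundaries provided act on transcription. A protein that advances along the DNA itself passes such boundaries and can silence genes beyond them.

ParB is such a protein. Starting at parS, it could cross your terminators and interfere with replication or chloramphenicol resistance, so the assay would understate partition. You would blame weak expression, and making more ParB might worsen matters. Spacer DNA is an uncertain fix too, given a range of several kilobases. A tightly bound protein probably makes a better obstacle, though this is inferred from plasmid retention.

1. Keep the native promoter, and bracket the whole operon and parS with two symmetric, high-affinity lac operators.
2. Leave replication and resistance functions outside the brackets.
3. Put lacIq on the same plasmid, because operators that depend on the host's LacI aren't enough.
4. Grow without IPTG, and compare retention with a matched empty vector at 0, 20 and 40 generations, running the same pair without lacIq alongside.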